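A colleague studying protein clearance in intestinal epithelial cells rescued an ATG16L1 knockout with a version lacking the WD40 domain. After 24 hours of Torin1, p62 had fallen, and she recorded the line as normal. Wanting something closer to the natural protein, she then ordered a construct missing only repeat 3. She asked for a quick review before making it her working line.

Most people would likewise try the smaller deletion, but it is probably the more destructive one. A broken propeller can virtually eliminate canonical LC3 lipidation and stop FIP200 binding to a site that is still there.

Her first line also needs another look, because one late sample can hide an hours-long lag and depressed resting turnover. She should compare both mutants with knockout and expression-matched full-length cells, measuring bafilomycin-dependent LC3-II accumulation from 0 to 24 hours, including 1, 3 and 6, plus unstimulated long-lived protein loss. Published findings conflict, so her own cells must decide.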